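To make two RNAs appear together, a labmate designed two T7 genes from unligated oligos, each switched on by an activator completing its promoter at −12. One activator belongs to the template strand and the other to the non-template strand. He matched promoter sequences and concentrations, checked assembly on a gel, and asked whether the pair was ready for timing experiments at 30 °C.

Most people would mix the genes and tune the polymerase, but that changes both rates. The gene nicked on its non-template strand should still take roughly twice as long to drive a response, while the template-nicked gene runs close to intact speed. He should rebuild the slower gene with a continuous non-template strand, end its template strand at −12, and let the activator complete that strand. Non-template nicks are best reserved for deliberate delays. Because the exact ratio is uncertain, he should confirm the timing against intact controls encoding the same transcripts.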